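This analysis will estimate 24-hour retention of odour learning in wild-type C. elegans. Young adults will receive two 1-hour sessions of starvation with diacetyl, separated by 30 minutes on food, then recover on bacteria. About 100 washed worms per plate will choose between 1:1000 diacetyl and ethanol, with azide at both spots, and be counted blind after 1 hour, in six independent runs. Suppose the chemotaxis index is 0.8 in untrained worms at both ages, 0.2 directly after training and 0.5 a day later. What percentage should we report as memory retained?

Retention is the fraction of the initial training effect still present a day later. Training lowers the index by 0.8 − 0.2 = 0.6, and the remaining reduction is 0.8 − 0.5 = 0.3. Because untrained worms score 0.8 at both ages, no correction for ageing is needed.

One possible distortion is lasting harm from starvation or handling. To explain the later result entirely, it would have to lower the index by 0.3 after a full day of feeding. Two hours without food is mild for young adults, washing is routine, and an hour allows even somewhat slowed worms to reach a spot. Damage of that size is unlikely, and worms starved without odour would provide a simple confirmation.

Sensory adaptation could also contribute to the immediate reduction, enlarging the denominator. It generally fades over hours, so it is a poor explanation for the next day's deficit. It limits any claim that the initial effect is purely associative, but does not invalidate retention of the trained response as a measure.

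The value to report is 0.3/0.6, or 50% retained at 24 hours, defined as the proportion of the initial training-induced reduction in chemotaxis that persists relative to age-matched controls.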